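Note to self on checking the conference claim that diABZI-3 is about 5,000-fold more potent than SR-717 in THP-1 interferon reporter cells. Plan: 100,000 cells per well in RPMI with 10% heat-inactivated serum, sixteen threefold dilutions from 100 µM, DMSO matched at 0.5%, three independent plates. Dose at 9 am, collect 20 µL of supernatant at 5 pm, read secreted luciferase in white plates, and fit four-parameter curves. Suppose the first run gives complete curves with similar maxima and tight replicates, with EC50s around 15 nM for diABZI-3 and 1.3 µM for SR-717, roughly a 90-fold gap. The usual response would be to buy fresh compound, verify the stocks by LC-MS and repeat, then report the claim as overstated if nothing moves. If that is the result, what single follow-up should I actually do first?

A 5,000-fold gap would require diABZI-3 to reach about 0.26 nM, or SR-717 to weaken to 75 µM. Low micromolar potency is ordinary for SR-717, so diABZI-3 is the number to examine. A bad stock would have to be about 98% inactive to explain the discrepancy alone, which is unlikely with normal storage. The dilution range is adequate, reaching about 7 pM, and complete curves with tight replicates argue against a fitting problem.

Once in the well, diABZI-3 encounters plastic and serum protein. Either could lower its free concentration, but 10% serum is standard, limits loss to plastic, and was probably used for the conference experiment too. Depletion by STING itself is also unconvincing. Even assuming a million binding sites per cell and 200 µL per well, the total is under 1 nM.

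The compound then has to cross the membrane. It is large, fairly polar and binds STING tightly, so at low concentrations occupancy could be limited by how quickly it enters and accumulates. Signaling, transcription and luciferase secretion must all follow before collection, and 9 am to 5 pm allows only eight hours, against a typical 18 to 24 for this reporter. High doses could saturate promptly while low doses have barely begun to register, giving a clean, complete curve with an inflated EC50. The smaller, weaker binding SR-717 may settle sooner, so the timing effect need not cancel in the ratio. That difference is inferred, but fresh compound tested for eight hours would never reveal it.

Exposure time is the best first test, with moderate confidence, although it may not explain the whole discrepancy. Repeat both titrations with the existing stocks, sample the same wells at 8 and 24 hours, and see whether the EC50 ratio widens before calling the claim overstated.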